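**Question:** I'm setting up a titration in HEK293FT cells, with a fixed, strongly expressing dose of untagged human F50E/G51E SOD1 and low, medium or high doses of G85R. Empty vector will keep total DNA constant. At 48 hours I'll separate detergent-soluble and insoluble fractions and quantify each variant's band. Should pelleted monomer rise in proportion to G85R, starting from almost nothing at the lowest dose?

**Best answer:** Rising DNA toxicity often spoils titrations, but your filler vector holds the load steady. Your predicted curve, though, starts at the origin, which presumes that the component you hold fixed is inert. Once a protein's natural pairing has been engineered away, it may aggregate with no encouragement, perhaps because pairing kept it stable.

So expect plenty of pelleted monomer even at the bottom of your series. You might mistake that for recruitment so efficient that a trace of G85R saturates it. In fact, F50E/G51E needs no G85R to become roughly as insoluble as A4V, a strongly aggregating ALS variant, in these cells at 48 hours. Neither its near-normal folding when purified nor the diffuse glow of its fluorescent fusions predicts this.

The slope is harder to forecast. Co-expression with G85R lowers the insoluble amounts of both proteins at 24 hours, although both pellet at 48, so you can't simply subtract an intercept.

Include a zero-G85R point and wild-type and A4V standards, harvest at both times, and plot pellet signal divided by supernatant signal. Read any dose dependence as the proteins affecting each other. To argue that they share aggregates, look separately for fluorescent monomer that stays in mutant inclusions after saponin extraction, with the tags tried both ways round.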